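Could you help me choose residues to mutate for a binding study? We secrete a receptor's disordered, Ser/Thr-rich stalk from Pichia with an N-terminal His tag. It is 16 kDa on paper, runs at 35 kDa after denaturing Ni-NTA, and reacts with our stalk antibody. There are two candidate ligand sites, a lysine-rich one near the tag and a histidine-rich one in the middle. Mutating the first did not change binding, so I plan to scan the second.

Before dismissing the first site, establish that it is present in your purified protein. Yapsins could cut at those lysines, leaving essentially the same fragment from both wild type and mutant. O-mannosylation could carry that fragment up to 35 kDa, and tagless fragments can survive denaturing nickel purification, probably by using histidine clusters like your second site.

1. Have the major bands from both preparations sequenced by Edman degradation, allowing for mixed starts. This is the deciding measurement. If the chains start beyond the first site, your mutation never tested it.
2. Compare anti-His and anti-stalk blots, and look for small pieces on a stained gel. Add a C-terminally tagged version to check the far end.
3. If you find cleavage, repurify with protease inhibitors. An unchanged pattern suggests that it happened earlier, so consider a protease knockout. Sequence that product too, since another enzyme may cut nearby.
4. Repeat the binding comparison using material with evidence for both ends.

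If the first site still makes no difference, go ahead with your scan.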